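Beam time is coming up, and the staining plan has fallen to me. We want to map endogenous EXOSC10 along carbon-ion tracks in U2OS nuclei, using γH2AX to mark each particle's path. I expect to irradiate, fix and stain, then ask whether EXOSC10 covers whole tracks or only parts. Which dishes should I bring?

Untreated dishes alone might leave me nothing to map. In HeLa cells, EXOSC10's concentration in nucleoli makes laser stripes hard to see, and 40 nM actinomycin D for 1 h shifts it into the nucleoplasm and improves them. That may not carry over to ions or U2OS, so I'll bring paired dishes for that pretreatment and vehicle, and image them identically. I'll avoid stronger doses, since polymerase II inhibition cuts recruitment in HeLa. I'll map vehicle tracks if they're clear, and otherwise use treated ones if they're better without extra γH2AX.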